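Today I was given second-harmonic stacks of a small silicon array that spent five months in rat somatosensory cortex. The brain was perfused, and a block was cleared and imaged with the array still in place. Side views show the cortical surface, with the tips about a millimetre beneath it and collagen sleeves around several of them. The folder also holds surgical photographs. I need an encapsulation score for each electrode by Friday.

I should score the sleeves as probable fibrosis in the usual way. Tip collagen becomes misleading when an array is pulled out, because native pia can come with it and settle over the tips. That would call for matching its vessels to a pre-insertion photograph and checking recordings for evidence of penetration. This array was never withdrawn, however, and I can see its tips well below the surface, so the collagen lies where it did in life. I will apply one background threshold throughout, leave out ordinary vessel walls, and report sleeve thickness and coverage per electrode.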